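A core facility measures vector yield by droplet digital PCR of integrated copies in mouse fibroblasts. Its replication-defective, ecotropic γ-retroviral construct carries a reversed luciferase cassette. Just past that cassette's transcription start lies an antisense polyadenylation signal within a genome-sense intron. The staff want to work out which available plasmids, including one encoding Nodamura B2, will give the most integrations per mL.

Each integration begins as a genome packaged in a producer cell. Write yield as Y = M × d × b, where M is unhindered yield, d is the fraction remaining after double-stranded RNA losses, and b is the fraction remaining after B2's cost. B2 pays only by raising d. Early antisense termination already brings d near one, leaving just the cost, so omit B2.

That cost is sparsely documented; check it in three DNA-balanced preparation pairs. Persistently low Y suggests competing splice sites or, under VSV-G, spliced progeny re-entering producers and lowering d.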